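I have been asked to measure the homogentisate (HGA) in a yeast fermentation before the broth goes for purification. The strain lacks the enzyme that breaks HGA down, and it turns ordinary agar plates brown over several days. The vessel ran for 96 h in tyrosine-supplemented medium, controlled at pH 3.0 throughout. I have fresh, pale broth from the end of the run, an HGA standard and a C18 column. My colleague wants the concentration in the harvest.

My first question is whether a 96 h sample is suitable. In cultures that are browning, free HGA can peak at the first colour and be nearly gone while darkening continues, probably because it oxidizes and the products keep polymerizing. If I were tracing the source of the colour on those plates, I would sample at its onset.

This vessel, however, was held at pH 3.0. HGA oxidizes readily in neutral or alkaline solution and is far more stable in acid, which is why we acidify samples to preserve it. The pale broth agrees with that, and the strain cannot break HGA down either. The final sample is the right one, and it represents exactly what my colleague will purify. I will run the ordinary assay.

1. I will remove the cells at 16,000 × g for 10 min.
2. I will add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and keep it at −20°C until the run.
3. I will dilute it threefold in 10 mM acetic acid and pass it through a 0.45 µm filter.
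4. I will prepare a series of HGA standards in 10 mM acetic acid, along with a medium blank.
5. I will inject 20 µL onto the C18 column (4.6 × 250 mm, 5 µm), elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min, and monitor 290 nm.
6. I will locate the peak using my own standard and confirm it by spiking a portion of the sample.
7. I will read the concentration from the calibration line and multiply by 3.3, which covers the acid addition and the dilution. If the peak exceeds my top standard, I will dilute further and include that factor.

I can then report the mean of replicate preparations as the concentration at harvest.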